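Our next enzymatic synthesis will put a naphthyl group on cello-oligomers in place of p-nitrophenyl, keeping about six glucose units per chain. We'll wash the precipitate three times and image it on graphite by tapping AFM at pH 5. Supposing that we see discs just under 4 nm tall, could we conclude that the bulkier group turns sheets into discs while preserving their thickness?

That would credit the molecule with a shape seen on only one surface. Whatever holds an assembly still may also reorganise it, or pick an unrepresentative fraction from the suspension.

The p-nitrophenyl material itself looks round on graphite, as well as soft and streaked by poor tracking, although it shows rigid sheets on mica. Its height barely changes, at roughly 3.5 versus 4 nm. Whether naphthyl chains do likewise is unknown, but your discs could appear without the new group contributing anything, and their thickness wouldn't warn you.

Mica is the support to use for p-nitrophenyl sheets, so split one naphthyl batch between mica and graphite, with the parent compound on mica as a reference. For the mica samples, dry 60 µL of 4 mg/mL aqueous suspension on 1 cm² for 16 hours, rinse, and add 50 mM sodium acetate, pH 5.0. Skipping the drying is untested. Discs on both supports, beside parent sheets, would favour your interpretation. If mica shows naphthyl sheets, drop the claim and continue on mica.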